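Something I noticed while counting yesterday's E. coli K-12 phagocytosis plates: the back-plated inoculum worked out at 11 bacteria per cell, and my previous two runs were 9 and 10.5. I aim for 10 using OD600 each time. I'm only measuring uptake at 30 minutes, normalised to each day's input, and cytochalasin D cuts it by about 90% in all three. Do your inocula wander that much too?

That much wander is entirely normal, and 9, 10.5 and 11 against a target of 10 is tight for inocula set by OD600. A plate with 100 colonies carries about 10% counting error from chance alone, before any pipetting variation, so your three inocula may barely differ at all.

Normalising to each day's input takes care of differences this small, and the consistent 90% drop with cytochalasin D supports real, actin-dependent uptake. Keep all three runs, carry on back-plating each time, and report a target MOI of 10 with a measured range of 9 to 11. I'd only recheck the OD calibration if counts began landing around twofold off or drifting steadily in one direction.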